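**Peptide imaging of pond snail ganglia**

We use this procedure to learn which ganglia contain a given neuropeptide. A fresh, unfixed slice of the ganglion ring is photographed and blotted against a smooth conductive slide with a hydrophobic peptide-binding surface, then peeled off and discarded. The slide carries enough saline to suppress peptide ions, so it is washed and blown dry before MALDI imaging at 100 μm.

1. Inspect the slide to confirm that the slice lifted cleanly. Drying is a concern when fragile, unfixed tissue stays on a slide through the wash, because capillary forces in its pores can crack it. Such sections are better taken from isopropanol into supercritical CO₂. Our slide holds only an imprint of adsorbed molecules, so there is no tissue to crack and ordinary drying is appropriate.
2. Dip the slide briefly in cold ultrapure water. This dissolves salts while leaving most bound peptides on the surface. Avoid alcohol baths, which may release them.
3. Dry it promptly with a gentle stream of nitrogen. Standing droplets can move peptides and leave rings of residue.
4. Apply matrix in light, even passes, allowing each to dry, so that the imprint does not blur.
5. Acquire the image with a margin of bare slide. The margin shows the background and reveals any spreading.
6. Align the ion maps with the photograph of the slice, since that is the record of where each ganglion lay.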